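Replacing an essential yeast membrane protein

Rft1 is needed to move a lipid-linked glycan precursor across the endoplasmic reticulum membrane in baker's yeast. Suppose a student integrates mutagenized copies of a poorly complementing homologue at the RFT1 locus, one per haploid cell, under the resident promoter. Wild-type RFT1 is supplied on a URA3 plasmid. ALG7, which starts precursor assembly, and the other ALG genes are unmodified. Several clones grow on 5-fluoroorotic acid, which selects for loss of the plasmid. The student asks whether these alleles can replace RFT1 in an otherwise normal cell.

Most people would first rebuild each allele in the parent and repeat the plasmid shuffle, and here that is the right course.

More is required when selection takes place with the initiating enzyme under an inducible promoter. Such a strain may tolerate a weak transporter that fails at native expression, however normal its output appears with the wild-type transporter. In this example, ALG7 is unmodified and each candidate occupies the normal locus in single copy. The selection has already imposed native expression and dosage.

Integrate each allele afresh while the covering plasmid is present. Spot serial dilutions on media with and without 5-fluoroorotic acid, using wild-type RFT1 and the unmutated homologue as controls. Confirm that the survivors require uracil, and use PCR to establish that no wild-type RFT1 remains. Then compare growth and glycosylation with wild type, for example by immunoblotting carboxypeptidase Y.

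An allele that passes can be reported as replacing RFT1 for growth under the conditions tested. The glycosylation assay indicates how complete the replacement is.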